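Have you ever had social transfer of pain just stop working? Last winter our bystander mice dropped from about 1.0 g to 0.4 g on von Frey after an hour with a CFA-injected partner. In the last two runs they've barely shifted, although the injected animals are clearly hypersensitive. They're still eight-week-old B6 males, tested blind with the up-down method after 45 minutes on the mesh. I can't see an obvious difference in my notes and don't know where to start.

My best bet is a change in background stress, which can suppress both social transfer and withdrawal responses while leaving CFA hypersensitivity obvious. Look for a new tester (male experimenters' scent can cause analgesia), building work, fighting or unfamiliar partners. Use peaceful cagemates and one handler, and habituate to the room and mesh for an hour on each of two or three days.

First, though, compare raw baselines with last winter's. If they're already near 0.5 g, the mice may be sensitized before pairing, since odor from mice in pain can transfer hypersensitivity within a room. House naive animals away from all CFA mice and their bedding. If baselines are normal or high, stress remains likelier.

Next, check the filaments on a balance, because wear and humidity change their force, and make sure the mice aren't asleep when tested. Also confirm that pairing starts straight after injection and testing follows promptly, as the bystander effect fades within a day.

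I'd then run about eight bystanders with CFA partners and eight with saline partners, in separate rooms, using last winter's tester and time of day. Keep injected mice off the rack during bystander testing. If that fails, try two hours of exposure and fresh, well-resuspended CFA, then mice from another supplier barrier room.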